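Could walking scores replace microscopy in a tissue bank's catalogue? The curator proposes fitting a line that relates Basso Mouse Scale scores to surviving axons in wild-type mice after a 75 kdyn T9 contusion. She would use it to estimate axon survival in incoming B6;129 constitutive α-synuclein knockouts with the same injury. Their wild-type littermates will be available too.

Write walking score as S = f(A, U), where A is surviving axons and U is everything else affecting stepping. Recovering A from S requires comparable U across groups.

Here that fails: these injured knockouts score up to about two points below controls while retaining more axons just above the lesion centre. Whatever the reason, a wild-type calibration would rank the genotypes backwards.

Therefore measure each quantity directly. Score knockouts and littermates blind and drug-free on days 7 and 14, count axons in the same animals, and catalogue both values.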